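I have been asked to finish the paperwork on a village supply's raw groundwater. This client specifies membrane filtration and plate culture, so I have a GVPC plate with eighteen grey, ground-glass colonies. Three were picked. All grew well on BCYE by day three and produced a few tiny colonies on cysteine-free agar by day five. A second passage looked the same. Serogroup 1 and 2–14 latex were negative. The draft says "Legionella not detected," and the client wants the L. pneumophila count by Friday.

The growth without cysteine is late and sparse, while the colonies on BCYE look entirely typical. That combination matters because some environmental L. pneumophila grow this way and also fail both latex reagents. I cannot treat the latex as independent support for rejection. The second passage makes carryover unlikely, but it does not name the organism.

This behavior is known from groundwater isolates recovered through Legiolert, possibly just one strain, so I cannot say how often filtration picks it up. Still, I am relying on the same two confirmation tests, and I can check these isolates directly.

1. I will replace the draft result with "presumptive L. pneumophila, identification pending" and keep all the plates. If I cannot get species testing by Friday, that wording goes to the client.
2. Since I already have colonies, I will run each isolate in duplicate by MALDI-MS. I need an L. pneumophila match with at least one score above 2.00. "No identification" leaves the question open.
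3. For anything unresolved, I will request mip qPCR using our validated colony extraction, with positive and no-template controls. If the count would exceed the client's action level, I will seek agreement between both methods.
4. Identification by either method confirms an isolate. If it is mip-positive and negative for the serogroup 1 marker srkA, I will call it non-serogroup 1.
5. If these three do not confirm, I will test the remaining suspect colonies, including any from other filtered volumes, before rejecting them. Ideally, MALDI-MS will tell me what they are instead.
6. I will calculate the count from the confirmed proportion of suspect colonies and the volume filtered.

The prescribed plate method requires cysteine dependence, so my report must give that result alongside the species identification, together with the negative latex reactions.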